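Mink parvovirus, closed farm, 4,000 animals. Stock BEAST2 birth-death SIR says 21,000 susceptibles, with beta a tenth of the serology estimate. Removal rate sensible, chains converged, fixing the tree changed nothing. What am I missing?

My best bet is the method itself. With default priors, BEAST2's BDSIR can inflate S0 and shrink beta while getting removal right, despite convergence and a fixed tree. The two trade off because early growth depends on their product. Why the error runs this way is unclear, and it may not hold for every version or design, so I'd check in this order:

1. Simulate several outbreaks of 4,000 animals in MASTER or ReMASTER with your sampling scheme and fit them with your current settings. If S0 inflates, refit using the true trees and sampling proportion. If it persists, try more trajectory intervals and another package version, and send the example to the maintainers.

2. Compare the S0 posterior with its prior, and plot it against the sampling proportion. Close overlap or a long ridge supports weak identification, but moving off the prior doesn't exclude bias. Cap S0 at 4,000, allowing for any kits not counted, and centre it lower if animals were vaccinated or immune. Centre the sampling prior on sequences divided by estimated removals.

3. Make sure the betas are comparable. BDSIR's is R0 times the removal rate divided by S0. Match the time units and population scaling, then compare R0 directly. Yours looks about half what serology implies, which the bias alone could produce.

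4. Check the sampling window and origin. If sequencing began late, assuming constant sampling biases growth, and if it ended before the peak, there is little depletion to measure. Constrain the origin from farm records and look for multiple introductions, which would bring transmission outside the farm into your tree.

Keep BEAST2 for removal and sampling rates, but cross-check S0 and beta by approximate Bayesian computation with a tree-shape kernel (kernel ABC). It finds parameters whose simulated trees resemble your dated tree, and can recover these two better. Test it on the same simulations rather than applying a correction factor.

If S0 just piles up against the cap, the conflict remains. You can also cross-check with EpiInf or PhyDyn, or report the reproduction number from a birth-death skyline and take population size from the census.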